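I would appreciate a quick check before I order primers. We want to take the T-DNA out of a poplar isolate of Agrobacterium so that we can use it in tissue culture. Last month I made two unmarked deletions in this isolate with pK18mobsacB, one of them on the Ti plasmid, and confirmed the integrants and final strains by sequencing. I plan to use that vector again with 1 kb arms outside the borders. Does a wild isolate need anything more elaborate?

Yours should not. The trouble with some wild isolates is that a suicide plasmid never integrates, and that is when a replicating, two-color donor earns its extra steps. Your two deletions show that this strain integrates and resolves this very vector, including on its Ti plasmid.

Go ahead and order the primers. Select integrants, confirm a junction by PCR, grow them without kanamycin, and counterselect on sucrose. Check kanamycin-sensitive survivors with primers beyond the arms, then sequence your chosen clone. You will also avoid leaving an FRT scar.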